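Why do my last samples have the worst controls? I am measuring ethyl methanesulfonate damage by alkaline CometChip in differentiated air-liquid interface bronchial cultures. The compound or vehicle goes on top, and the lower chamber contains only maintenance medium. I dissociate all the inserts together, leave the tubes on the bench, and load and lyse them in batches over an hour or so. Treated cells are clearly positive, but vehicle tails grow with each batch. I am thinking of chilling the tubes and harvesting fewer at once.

Comet tails reflect strand breaks from any source, including the assay's own reagents and handling. In differentiated bronchial cultures, one such source is the 1 mM hydroxyurea and 10 µM cytarabine commonly added to trap excision repair. When that mixture inflates vehicle damage, the remedy is to titrate down around 0.25 mM and 2.5 µM.

Your lower chamber contains only maintenance medium, so there is no inhibitor to reduce. Ethyl methanesulfonate is detectable without trapping, and you need not add any.

Go ahead with your handling changes. Background that follows waiting time points to the delay at room temperature. Harvest a few inserts at a time, keep digestion to about 10 minutes at 37°C, and stop it with trypsin inhibitor. Keep suspensions cold if they must wait, then load and lyse promptly. Include vehicle and treated inserts in every batch so that processing order cannot imitate a treatment effect. You can judge the fix by whether controls stay around 10–20% tail DNA from first batch to last.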